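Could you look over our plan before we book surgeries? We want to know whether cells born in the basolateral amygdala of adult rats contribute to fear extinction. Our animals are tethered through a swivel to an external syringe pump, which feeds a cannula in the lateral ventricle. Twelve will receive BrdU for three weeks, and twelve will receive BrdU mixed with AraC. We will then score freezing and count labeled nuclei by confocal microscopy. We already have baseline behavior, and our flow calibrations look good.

Take the BrdU out of the syringe and inject it intraperitoneally, then confirm that AraC lowers amygdala counts before you commit these rats.

Both compounds act mainly on progenitors near the ventricles when given through your cannula, probably because they are cleared before traveling far. Neither accurate flow nor weeks of infusion ensures that they reach the amygdala. You could end up with nearly blank control sections and normal extinction in rats whose amygdala cells never stopped dividing.

I would proceed in this order.

1. Unless you know that these cells arise beside a ventricle, assume that the infusion misses their progenitors.
2. Set up a pilot with AraC in one group's lines and vehicle in the other's.
3. Inject both groups with BrdU once daily for all three weeks. The customary range is 50–200 mg/kg, and you want the lowest dose that gives dependable counts without impairing growth. Injections catch only some divisions, so the counts are relative.
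4. Count the basolateral amygdala and a periventricular positive control, such as the anteroventral periventricular nucleus.
5. For each region, compute knockdown as 1 − (mean AraC count ÷ mean vehicle count).
6. If counts fall in both, start the extinction experiment. If they fall in neither, check the line, cannula and dose. If they fall only in the control region, the pump works but probably misses your progenitors. You would then need another target or local infusion with its own validation.

Please keep the pilot even if the injections give beautiful staining, because changing the BrdU route does nothing to carry AraC farther. Unchanged freezing tells you nothing about these cells unless you have shown that their numbers fell.

The evidence for limited reach is qualitative and supplies no cutoff distance, so your own counts must settle the matter for this nucleus and pump.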